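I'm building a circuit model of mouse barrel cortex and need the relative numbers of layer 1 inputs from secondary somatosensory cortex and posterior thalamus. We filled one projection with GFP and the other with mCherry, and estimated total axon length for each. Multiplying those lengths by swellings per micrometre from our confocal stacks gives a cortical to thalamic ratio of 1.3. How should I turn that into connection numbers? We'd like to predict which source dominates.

Your ratio compares swellings from two different pathways, and their conversion to synapses may differ enough to reverse it. Cortical counts might shrink by a third once non-synaptic swellings are excluded. Thalamic counts might shrink little, yet omit a quarter of the synapses because they sit on shafts. Those magnitudes are tentative: labs differ, and methodology could explain the apparent contrast. Here is how I would find out.

First, match axons of each colour to volume electron microscopy of the same tissue, registering on blood vessels.

Second, determine for each pathway the fraction of optical swellings that have synapses (p) and the fraction of presynaptic sites, shaft sites included, that you detected (s). Keeping only big swellings is no substitute.

Third, scale each total by its own p/s. Your ratio becomes 1.3 × (cortical p/s) / (thalamic p/s). Carry all four uncertainties, plus variation among mice, into the simulations.

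Until then, label 1.3 a varicosity ratio and run the model across stated ranges, varying the four fractions independently. If the leading source switches, your data cannot yet rank them.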